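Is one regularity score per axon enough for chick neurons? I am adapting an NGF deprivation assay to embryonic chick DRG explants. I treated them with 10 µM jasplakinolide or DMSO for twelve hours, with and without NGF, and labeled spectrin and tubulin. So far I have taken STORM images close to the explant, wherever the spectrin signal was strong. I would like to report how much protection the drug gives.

A quick score from those fields could exaggerate protection and make your healthy controls look disordered. In mouse DRG cultures, this dose preserves spectrin order in most places but depletes some stretches, whereas deprivation disrupts order without lowering coverage. Choosing strong signal hides the depletion, and averaging in blank stretches mislabels it as disorder. Proximal axons also seem weakly periodic even when healthy. The evidence is limited and may not transfer to chick, so check both effects in your NGF-fed dishes.

Move to single distal axons and choose them with only tubulin displayed. In aligned widefield images, reduce the tubulin mask to centerlines and find the fraction of their length with spectrin above background. Make sure that shifting the threshold preserves the group ranking and that tubulin stays sharp and unbroken through each gap.

Then bin STORM localizations at 10 nm, autocorrelate 1,900 nm segments, and average per axon. Take the 190 nm peak minus the 95 nm trough, stating how you treated blank segments. Publish both values. Normal amplitude with reduced coverage means preservation with patchy loss.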